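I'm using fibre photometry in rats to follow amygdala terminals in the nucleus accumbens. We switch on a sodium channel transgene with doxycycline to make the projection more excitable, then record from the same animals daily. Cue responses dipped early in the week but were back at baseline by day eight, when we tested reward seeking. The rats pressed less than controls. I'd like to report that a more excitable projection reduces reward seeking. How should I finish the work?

Hold that claim until you have counted spikes. Your fibre collects terminal calcium, which can rebound during days of channel expression even while firing remains nearly abolished. This is known from NaChBac in fly Kenyon cells, so it is only a possibility in your rats, but photometry cannot exclude it.

Induce another cohort for eight days, alongside doxycycline-treated controls without the channel. Patch the somata of roughly ten projection neurons per group, preferably in vivo. From a common holding potential, give one-second current steps over a range that reliably drives controls. Plot narrow spikes against current, logging prolonged plateaus separately. Compare input resistance to check for leak, and confirm the added current in voltage clamp.

Should electrodes be out of reach, image the amygdala cell bodies through an implanted lens on day eight. Average cue-evoked ΔF/F over all labelled cells, whether they respond or not.

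Your interpretation requires extra spikes at matched current. If you find fewer, you have suppressed the projection and will need another manipulation, checked the same way.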